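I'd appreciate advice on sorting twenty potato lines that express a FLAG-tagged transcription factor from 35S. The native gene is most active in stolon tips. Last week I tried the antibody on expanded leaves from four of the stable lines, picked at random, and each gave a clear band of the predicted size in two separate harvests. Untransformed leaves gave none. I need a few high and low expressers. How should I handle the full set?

Carry on with leaves. They become misleading when a factor is degraded there so efficiently that plants full of transcript give no signal. In that event you would turn to stolon tips and test living leaf cells with MG132. Your stable plants already give a specific, repeatable band in untreated leaves, so neither measure is needed for this screen.

Grow the twenty lines together and take an expanded leaf from the same position on two or three plants of each, at the same age and time of day. Freeze the samples immediately and extract them as you did last week. Load equal protein, putting an untransformed sample and one of last week's positive extracts on every gel. Probe for FLAG, keep the exposure below saturation, and normalise to total protein and then to the shared extract.

Choose lines that are consistently high or low across plants. As usual, confirm that the fusion is active, for instance against an untagged construct, before drawing conclusions from their phenotypes.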